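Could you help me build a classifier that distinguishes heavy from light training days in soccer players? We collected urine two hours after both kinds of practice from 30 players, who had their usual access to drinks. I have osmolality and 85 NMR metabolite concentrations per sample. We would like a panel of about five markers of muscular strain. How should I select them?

Screen the raw features before selecting any. Players may drink more on heavy days, and dividing a flat signal or imputed constant by osmolality would hand your classifier a convincing marker of drinking.

Within the training data, inspect the most dilute spectra and count unquantifiable values for each practice type. Discard broadly unreliable features and treat occasional nondetects as censored. Plot log concentration against log osmolality, overall and by practice type. Slopes near one justify division, while flat, narrow bands should leave the normalized table. Then divide, log and select your panel.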